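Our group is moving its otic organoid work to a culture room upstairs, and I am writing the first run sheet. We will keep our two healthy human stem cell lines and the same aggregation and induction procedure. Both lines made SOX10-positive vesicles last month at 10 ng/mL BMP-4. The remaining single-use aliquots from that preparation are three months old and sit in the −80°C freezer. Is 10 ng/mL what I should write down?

Most people would copy last month's concentration, and here that is correct. Copying fails when the protein comes from another lot or vendor, since potency reportedly varies up to sixteenfold. The remedy then is a dose series, choosing whichever gives an outer epithelium near 36 µm on day 3. You are drawing on the very preparation that already works for these lines, still within its storage life, so write 10 ng/mL and proceed. Outcomes differ from lab to lab, so keep your routine day 21 marker check.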